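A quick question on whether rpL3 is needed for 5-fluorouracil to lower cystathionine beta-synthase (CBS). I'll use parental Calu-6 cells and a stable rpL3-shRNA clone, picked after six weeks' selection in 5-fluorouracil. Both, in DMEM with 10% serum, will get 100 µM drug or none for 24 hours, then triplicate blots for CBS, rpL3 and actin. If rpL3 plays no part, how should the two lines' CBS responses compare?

At first glance, if rpL3 plays no part, CBS should fall by about the same fraction in both lines, and a smaller fall in the clone would implicate rpL3. That assumes the lines differ only in rpL3, though, and this clone spent six weeks being selected in the very drug you're testing.

What would survive that? Probably cells with more thymidylate synthase, less conversion of 5-fluorouracil to its active nucleotides, faster drug breakdown or weaker stress signalling. Any of these could make 100 µM act like a much lower dose, blunting downstream responses, including the fall in CBS. The parental cells had no such selection, and picking one clone adds its own quirks. Baseline CBS may have shifted too. Triplicate blots would only confirm that the lines differ, and the rpL3 blot can't tell you why.

I'd remake the comparison in drug-naive cells, using two independent rpL3 siRNAs or inducible shRNA pools against a non-targeting control, with any selection done using the vector's antibiotic. Then I'd compare treated-to-untreated CBS ratios and see whether knockdown-resistant rpL3 restores the response. The thymidylate synthase band shift on a blot would be a useful check that the drug is being activated in each.

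So I wouldn't expect matching responses from your present pair. Even if rpL3 is irrelevant, the clone will probably show a smaller CBS decrease, or none, which is just what an rpL3 requirement would look like.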